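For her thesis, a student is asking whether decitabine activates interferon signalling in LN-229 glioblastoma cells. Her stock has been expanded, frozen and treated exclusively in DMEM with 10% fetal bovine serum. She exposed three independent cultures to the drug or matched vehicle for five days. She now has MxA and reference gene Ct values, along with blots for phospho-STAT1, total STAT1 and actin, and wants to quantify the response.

Question 1. When can the growth supplement make a matched vehicle misleading in this kind of assay?

This can happen when cells grow in human platelet lysate, which can itself raise phospho-STAT1, IFN-β and MxA. Both groups then start out stimulated, and the drug's effect may look smaller. Lowering the lysate to 2.5% is not a dependable fix. The remedy is to adapt cells to fetal bovine serum and compare untreated baselines in both media.

Question 2. Does this student need that extra work?

She does not. Her stock has only ever grown in fetal bovine serum, so lysate cannot have raised its baseline. Her vehicle cultures are the right reference.

Question 3. How should she quantify the response?

She should calculate ΔCt as the MxA Ct minus the reference Ct, subtract the vehicle ΔCt from the drug ΔCt, and report 2^(−ΔΔCt) for each culture. She should also compare phospho-STAT1 with vehicle, showing total STAT1 and actin alongside it. Consistent increases in both readouts support interferon pathway activation.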